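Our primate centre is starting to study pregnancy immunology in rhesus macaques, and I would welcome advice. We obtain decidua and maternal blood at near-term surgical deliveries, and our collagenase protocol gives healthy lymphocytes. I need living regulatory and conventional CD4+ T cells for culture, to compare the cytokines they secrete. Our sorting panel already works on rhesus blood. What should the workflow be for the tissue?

Most people would carry over the blood gate, CD25-high CD127-low, but it assumes that tissue Tregs also lack CD127. In human term decidua some express it and are lost, and low CD26 identifies them better. That evidence comes from few donors, results differ among labs, and it may not transfer to macaques. Begin with a pilot.

1. Confirm that your CD26, FOXP3 and Helios antibodies recognise rhesus cells. Put some blood cells through the digestion to see whether surface staining survives.
2. Label digested decidua with a viability dye and antibodies to CD3, CD4, CD25, CD26 and CD127. View live CD4+ T cells on CD25 and CD26 axes.
3. Place a provisional Treg gate on the CD25-high CD26-low population, accepting any level of CD127.
4. Place the conventional gate across the CD25-low/intermediate range, with a margin between the two gates. Check that these cells are mostly CD26-positive.
5. Do not trim either population using PD-1 or TIGIT. In humans, decidual PD-1-high cells without FOXP3 express interferon-gamma and granzymes, and are more likely conventional effectors than another regulatory type. Discarding them could remove the very cytokine producers you want to measure.
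6. Fix a spare, identically prepared and labelled sample, and stain it for FOXP3 and Helios. Locate the cells positive for both on the CD26 and CD127 plots against CD25.
7. Work out each Treg gate's purity (gated double-positives divided by all gated cells) and recovery (gated double-positives divided by all CD4+ double-positives). Repeat in several animals, and adopt CD26 only if the balance is better. Purity alone will never reveal what you threw away.
8. Continue sorting blood as CD25-high CD127-low Tregs and CD25-low CD127-positive conventional cells.
9. Restain a little of both sorted tissue fractions for FOXP3 and Helios.

Expect an enrichment, so some cytokine in the Treg wells may come from contaminating effectors. Any claim that the cells suppress will need its own assay.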